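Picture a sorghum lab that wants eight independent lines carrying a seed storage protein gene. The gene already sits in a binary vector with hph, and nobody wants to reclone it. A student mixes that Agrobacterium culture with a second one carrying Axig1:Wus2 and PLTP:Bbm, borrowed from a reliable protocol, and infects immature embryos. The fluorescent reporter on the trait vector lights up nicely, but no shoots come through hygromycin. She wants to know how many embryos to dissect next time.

A hasty answer would blame low efficiency and prescribe more embryos, which could well give her nothing again. Her fluorescence shows only that DNA arrived.

Ask yourselves which cell has to regenerate. In a single-vector system, it is the cell making WUS protein, so the weak, auxin-inducible Axig1 promoter suffices. She wants plants from cells that received only the trait. Those depend on WUS from their neighbours, which must therefore make plenty. She should switch to a vector with the strong maize PLTP promoter driving both Wus2 and Bbm. PLTP on Bbm alone appears insufficient.

Now for the bench work. Put each vector in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Suspend both cultures to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and mix nine parts trait to one part morphogene. Infect 1.5–2 mm embryos for five minutes, including each culture alone as a control. Co-cultivate for seven days in darkness at 24°C, and rest for seven more. Mature on 20 mg/L hygromycin until shoots form, then root without selection.

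Screen by PCR for the trait, marker and morphogenes. Up to a fifth of regenerants may be escapes, and a third to a half of trait-positive plants may carry morphogenes. Discard both groups. Tell plants from the same embryo apart by adaptor-ligation PCR of T-DNA junctions, with a wild-type control for background bands.

Only now do we answer her question. Divide the events needed by a planning rate of 0.10 independent, morphogene-free events per embryo. Eight lines need 80 embryos, or 160 with a twofold margin. Her gene or genotype may give less, so she should revise the rate after her first batches.

The promoter is the likely cause, though the direct evidence is thin. She can check by running both morphogene vectors side by side under identical selection.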